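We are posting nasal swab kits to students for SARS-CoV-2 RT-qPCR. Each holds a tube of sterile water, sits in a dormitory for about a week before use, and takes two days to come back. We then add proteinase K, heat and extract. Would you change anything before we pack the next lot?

Yes, add the proteinase K while packing, at 0.4 mg/mL in 1 mL of nuclease-free water. Otherwise, nasal RNases get a two-day head start. The enzyme survives in plain water at room temperature, so allow kits two weeks before use and swabs three days afterward. You can also heat returns without uncapping them, at 37°C and then 75°C for 30 minutes each. Handle them as infectious until you have validated that step. Evidence is sparse and hot mail is untested, so check spiked nasal fluid under your postal conditions, then paired patient swabs.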